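A plant scientist would naturally assume that plain compost is a fair control for compost with added zinc. Yet for wheat lacking the zinc storage transporter MTP1, plain compost holds enough to poison the flowers, and neither group sets grain. A fertile baseline takes washed roots, sand and perlite, and a feed almost free of zinc.

Whenever everyday conditions already deliver an effective dose, an informative experiment has to begin by taking something away. That can transform a timetable, even in a distant field.

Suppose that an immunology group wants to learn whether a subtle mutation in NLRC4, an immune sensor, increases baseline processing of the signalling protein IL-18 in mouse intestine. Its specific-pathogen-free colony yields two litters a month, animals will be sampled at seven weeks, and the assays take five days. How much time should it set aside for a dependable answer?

Adding up those figures treats standard housing as a neutral baseline. But specific-pathogen-free mice carry abundant harmless gut microbes, and these are their compost, inducing IL-18 in mutant and normal siblings alike. A quick comparison could find no difference and wrongly clear the mutation. Unlike the wheat's zinc, microbial masking is a probable explanation, resting on one mouse line.

The schedule should allow several extra months to compare the genotypes germ-free, where normal mice have hardly any intestinal IL-18 and the mutation's contribution can still show. An early serum measurement may help justify the expense. The group should then book the transfer of heterozygous embryos into germ-free foster mothers, let the offspring mature and interbreed, and rear the resulting littermates in isolators. Standard-housed litters should be timed to match, because some mutations may need microbes to act. The five assay days come last, with ileum and colon from all four groups tested together for the mature, cleaved protein.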